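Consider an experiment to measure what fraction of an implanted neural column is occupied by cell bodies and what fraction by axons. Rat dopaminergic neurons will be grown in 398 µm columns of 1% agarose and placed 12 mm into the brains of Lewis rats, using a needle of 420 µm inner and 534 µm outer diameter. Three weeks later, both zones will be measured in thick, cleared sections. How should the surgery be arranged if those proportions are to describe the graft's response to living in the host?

Start with what the final image contains. A graft's shape is its shape in culture, altered in turn by delivery, time in the host and tissue processing. Thick sections that leave the graft uncut remove knife damage from that sequence, but they leave delivery in it.

The delivery contribution cannot be assumed to be zero. In rat brain, open needles occasionally leave agarose-encased grafts with compressed aggregates and wavy axons, even when the bore is narrow and release is gentle. This is known from limited histology assessed by eye. Since the damage is immediate, a three-week image alone cannot separate it from later change.

Next, ask where a force could arise. An open tube can core soft tissue, and a soft column buckles when loaded along its length. Brain entering the needle during descent is thus a possible cause. That suggests a tip that stays closed while traveling and opens on arrival. Grafts delivered so retain distinct zones without visible compaction, albeit without a matched open-needle comparison.

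Each requirement now supplies a step.

1. The cover must fit the needle, so take 2 cm of Isoplast 2510 tubing with a 559 µm inner and 686 µm outer diameter.
2. It must exclude tissue, so close one end with an electric bag sealer.
3. It must vent and break on demand, so trim the seal to 0.5 mm and cut it three times parallel to the tubing.
4. The graft must be inside first, so load it, add the sheath, and attach the needle to the stereotactically mounted syringe.
5. The tip needs a clear entry, so open the dura before advancing to 12 mm.
6. The cover must open without moving the graft, so fix the needle and draw the sheath upward with forceps until the seal breaks.
7. The graft should be uncovered where it lies, so hold the plunger with a stationary arm and withdraw needle and sheath. Follow this sequence for every rat.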